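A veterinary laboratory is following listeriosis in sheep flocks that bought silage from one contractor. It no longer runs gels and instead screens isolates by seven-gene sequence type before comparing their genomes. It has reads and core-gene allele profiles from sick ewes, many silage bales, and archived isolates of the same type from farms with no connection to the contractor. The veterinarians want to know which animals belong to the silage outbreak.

Start from how differences accumulate. Suppose the silage population descends from a founder carrying s new allele changes. Members A and B then gain a and b changes, while outsider U, which split off earlier, gains u. If each change hits a different locus:

d(A,B) = a + b

d(A,U) = a + s + u

Whenever b exceeds s + u, the outsider is closer to A than B is. Cutoffs can therefore admit U, as can UPGMA, which assumes equal rates.

Now add an outgroup, O. Individual changes cancel in this contrast:

d(A,U) + d(B,O) − d(A,B) − d(U,O) = 2s

What remains measures shared ancestry. For four isolates, neighbor joining chooses the pairing with the smallest summed distance, so it unites A and B.

Accordingly, combine assembly-based and assembly-free allele calls, ignore missing loci pairwise, build a neighbor-joining tree, and root it on a relative outside the cluster. Provisionally include animals within the clade containing silage isolates and linked cases, checking that unconnected farms fall outside.

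Because s may be tiny, a few uncalled loci can erase it. Always confirm with whole-genome MLST or SNPs, then settle membership alongside feeding records.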